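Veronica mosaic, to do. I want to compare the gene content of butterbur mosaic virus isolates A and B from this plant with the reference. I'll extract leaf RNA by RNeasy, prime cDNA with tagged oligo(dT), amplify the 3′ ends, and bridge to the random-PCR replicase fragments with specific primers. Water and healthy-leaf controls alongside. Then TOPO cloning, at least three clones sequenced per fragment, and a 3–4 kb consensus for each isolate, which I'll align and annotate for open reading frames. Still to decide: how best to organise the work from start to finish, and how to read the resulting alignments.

Could amplification or cloning drop an internal stretch and mimic a deletion? Such events are occasional, and a faulty clone would disagree with its siblings and with the amplicon size. To mislead the consensus, a shortened product would have to dominate the PCR, which is unlikely for ordinary fragments of this size. Nothing here suggests that, so the planned workflow is adequate.

The order is to extract RNA, make cDNA, amplify the 3′ ends, and design bridging primers from those and the replicase fragments. With clean controls, I'll clone bands, note their sizes and sequence both strands. After trimming vector and primers, I'll assign fragments to A or B by their overlaps and build each consensus.

The 3–4 kb should cover the end of the replicase, the triple gene block, the coat protein and the cysteine-rich protein. I'll align nucleotides and translations with the reference, comparing starts, stops and lengths. Changes in single clones get outvoted. Intact matching frames mean conserved gene content, and consistently supported gaps or stops count as real isolate differences.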